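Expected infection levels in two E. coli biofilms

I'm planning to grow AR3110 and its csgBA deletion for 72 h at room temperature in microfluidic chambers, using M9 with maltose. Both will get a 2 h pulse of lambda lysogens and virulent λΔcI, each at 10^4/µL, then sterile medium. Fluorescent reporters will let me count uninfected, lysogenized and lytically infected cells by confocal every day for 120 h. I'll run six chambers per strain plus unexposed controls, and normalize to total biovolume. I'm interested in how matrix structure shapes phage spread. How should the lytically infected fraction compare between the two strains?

Ordinary lambda infection assays use suspended cells with exposed LamB receptors. These biofilms should have the receptors, since both strains are K-12 derivatives grown on maltose, but access differs. Three days at room temperature favours curli production in AR3110, giving a dense matrix that traps phage and shields cells. The deletion strain lacks that protection, even though it retains cellulose.

Could the deletion also change intrinsic susceptibility? To mimic a matrix effect, it would have to alter adsorption or phage replication substantially. However, csgBA encodes the extracellular curli subunits, with no direct role in LamB expression or lambda development, so this is unlikely. An adsorption assay on cells grown without curli expression would check it.

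The input also assumes that phage remain free. Immune lysogens will adsorb some during delivery, but both strains receive the same mixture, so this should lower the dose without reversing the comparison.

The lytically infected fraction should therefore be higher in the csgBA deletion, with infection reaching deeper into the biofilm. In AR3110 it should stay low, largely peripheral, and fade after the pulse. The difference should be clearest in the earlier days, since lysis and washout can later reduce the mutant's signal. Plotting total biovolume alongside the fraction will show that loss.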